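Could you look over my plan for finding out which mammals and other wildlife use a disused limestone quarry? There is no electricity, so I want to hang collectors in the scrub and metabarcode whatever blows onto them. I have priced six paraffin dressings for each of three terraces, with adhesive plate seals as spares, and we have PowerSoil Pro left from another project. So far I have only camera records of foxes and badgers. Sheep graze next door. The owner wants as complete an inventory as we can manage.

Change your order to dry sterile cotton gauze and DNeasy Blood & Tissue. A tacky surface helps only if its catch can be extracted and amplified, and paraffin gauze may give you about half as many taxa even with its most suitable kit. Make both changes, since putting cotton through your leftover PowerSoil Pro is likely to throw away the benefit.

Drop the spares too. Plate seals tend to give several PCR bands of the wrong lengths, and changing kits, altering lysis time or removing inhibitors is unlikely to rescue them.

Here is how I would proceed.

1. Fix cotton squares about 7.5 cm across to decontaminated steel rings, open to both settling and windblown dust.
2. Hang more than twelve per terrace from branches. Six would miss much of the fauna.
3. Retrieve them after two days and store them at −20°C.
4. Extract each square whole to minimize handling, with one hour of lysis and no bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
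5. Amplify with a mammal primer pair plus a human blocker, and also with a general vertebrate pair, as each finds animals the other misses. Begin at 40 cycles, tune for clean bands of the expected size, and pool triplicates for sequencing.
6. Count wild taxa per collector and plot accumulation curves, adding collectors wherever the curve is still rising. List sheep and other domestic animals separately, since even a poor workflow can find them. Total DNA concentration is no guide to richness.

Tell the owner that an undetected species may still be present. This advice also has little field testing behind it, and some of cotton's edge may reflect area and mounting. To check it in your climate, hang equal-sized cotton and paraffin pieces together on one terrace and allocate extraction kits at random.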